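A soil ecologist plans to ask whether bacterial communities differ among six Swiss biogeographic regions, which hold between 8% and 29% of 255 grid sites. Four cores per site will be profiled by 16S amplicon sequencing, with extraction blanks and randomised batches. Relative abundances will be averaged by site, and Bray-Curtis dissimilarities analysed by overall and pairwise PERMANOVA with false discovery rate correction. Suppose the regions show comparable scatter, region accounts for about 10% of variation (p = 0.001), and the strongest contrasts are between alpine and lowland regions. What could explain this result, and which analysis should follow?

Let's start with the group sizes, which run from about 20 to 74 sites. We might worry that this imbalance biases PERMANOVA, and it can when groups also differ in dispersion, because a small, scattered group makes the test too liberal. Here the scatter is comparable, so that condition is missing. Imbalance mainly reduces power for pairs involving small regions, and averaging the cores correctly makes the site our unit.

Next we size the effect. Six arbitrary groups would explain about 5/254, or 2%, of the variation. Our 10% corresponds to a pseudo-F near 5.5, a clear shift, although most variation remains within regions.

We should also consider that nearby sites may resemble each other, making free permutation somewhat optimistic. Grid sites across Switzerland are kilometres apart, so local patchiness is unlikely to produce this pattern. Broad gradients will remain, but those are largely what distinguishes the regions.

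So we read this as a real, modest regional difference in composition. The likeliest explanation is environmental selection, since alpine and lowland soils differ in pH, parent material, temperature, moisture, organic carbon, vegetation and land use. Limited dispersal could contribute, but this test cannot establish it. We should follow with distance-based redundancy analysis and variation partitioning among soil properties, climate, land use and spatial terms, then ask whether region explains anything further. We would expect much of its 10% to be shared with those variables, especially pH and elevation-related climate.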